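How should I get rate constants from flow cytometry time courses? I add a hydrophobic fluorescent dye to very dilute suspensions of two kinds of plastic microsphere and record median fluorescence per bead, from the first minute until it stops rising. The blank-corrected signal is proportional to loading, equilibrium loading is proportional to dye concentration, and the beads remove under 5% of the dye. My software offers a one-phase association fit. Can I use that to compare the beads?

You can, provided you let the starting value float and exclude the (0,0) point. A cytometer follows the same uptake that you would measure by extracting the beads. Dye often enters especially quickly while diffusion layers are becoming established in the plastic. A curve anchored at zero can match this passably with a rate constant up to roughly ten times too large, and unequal errors can swap the order of your beads.

With q as corrected fluorescence and qe as its plateau, proceed as follows.

1. Fit q = qe − (qe − q0)exp(−kt), letting q0 absorb the fast phase. Keeping the origin would largely defeat this step.
2. If your readings capture that phase, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], solved numerically from zero with positive parameters. Try several guesses for the relaxation time τ, starting the initial rate r0 near q0/τ.
3. Use the second model's k if different guesses converge and systematic early misfit disappears. If the fast phase ended before acquisition began, keep the first fit.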